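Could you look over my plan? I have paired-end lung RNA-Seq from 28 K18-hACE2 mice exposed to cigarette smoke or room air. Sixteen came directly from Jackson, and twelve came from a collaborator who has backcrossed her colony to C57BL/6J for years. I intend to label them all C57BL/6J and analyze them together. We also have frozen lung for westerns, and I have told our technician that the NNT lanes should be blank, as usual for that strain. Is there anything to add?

Establish each mouse's Nnt genotype before labeling it or predicting its lane. This line was founded on C57BL/6J × SJL/J. All your purchased mice could carry intact Nnt, and so could some backcrossed ones.

1. Take exons 2 and 9 from a full-length Nnt transcript, confirming that your exon 9 lies inside the deletion.
2. Search each animal's raw reads for exact 31-base matches with BBDuk, counting a pair once if either mate matches. Gene counts mislead because the deleted allele is still transcribed and the reference genome is C57BL/6J.
3. Clear support for both exons means an intact allele is present. Ample exon 2 without exon 9 indicates homozygous deletion. Sparse reads for both mean unknown.
4. Trust a zero only if the exon 2 count × the exon 9/exon 2 ratio in similarly prepared carriers × 0.5 comfortably exceeds five.
5. Settle borderline calls and zygosity by PCR on your frozen lung.

Then tabulate genotype against source and exposure. Use it as a covariate if it varies independently, and otherwise report the confounding. Tell your technician to expect full-length NNT in every carrier.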